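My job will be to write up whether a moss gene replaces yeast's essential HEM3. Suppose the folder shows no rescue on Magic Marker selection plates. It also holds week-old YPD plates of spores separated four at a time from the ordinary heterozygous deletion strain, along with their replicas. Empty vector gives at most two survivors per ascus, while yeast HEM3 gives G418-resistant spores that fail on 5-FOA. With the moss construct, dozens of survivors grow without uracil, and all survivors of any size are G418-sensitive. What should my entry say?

A hasty entry of "unresolved" would throw away a sound negative. The result to distrust is one that rests on Magic Marker plating alone, which in some labs misses real rescue, even by the native gene. Such a result is settled by dissecting tetrads from the ordinary heterozygote, and those YPD plates are exactly that.

So I only need to read what is in the folder. Empty vector never gives more than two survivors, which shows that the deletion is lethal on this medium. Yeast HEM3 gives spores that carry the deletion and need the plasmid, so rescue is detectable. Dozens of wild-type spores grow without uracil, so the moss construct is passing through meiosis and deletion spores had ample chance to inherit it. A week has allowed slow colonies to appear, yet no survivor carries the deletion.

There is nothing further to run. I'll record that the moss construct does not complement the yeast HEM3 deletion under these conditions.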